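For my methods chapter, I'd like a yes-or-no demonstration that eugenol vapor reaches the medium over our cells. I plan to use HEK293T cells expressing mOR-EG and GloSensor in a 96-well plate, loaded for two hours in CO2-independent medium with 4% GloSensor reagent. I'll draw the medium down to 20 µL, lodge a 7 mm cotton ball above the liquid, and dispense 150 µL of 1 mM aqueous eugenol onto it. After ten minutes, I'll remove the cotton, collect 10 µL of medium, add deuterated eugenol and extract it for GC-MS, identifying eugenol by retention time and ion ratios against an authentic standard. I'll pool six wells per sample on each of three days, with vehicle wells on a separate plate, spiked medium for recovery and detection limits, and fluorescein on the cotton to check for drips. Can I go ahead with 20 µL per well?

The mass spectrometer will see eugenol however it arrived, so your claim rests on excluding a liquid route. A 7 mm ball occupies only about 180 µL, which means 150 µL leaves it very wet, and gripping it during removal could squeeze some out. One microlitre falling into the medium would give roughly 50 µM eugenol, easily enough to pass for vapor delivery. But fluorescein is nonvolatile and would accompany a drip, a squeeze or a film running down the wall. Reading it in the medium left after you remove the cotton covers all three.

Could that dye be masked? The GloSensor reagent is a luciferin substrate and can fluoresce, but it is excited mainly in the ultraviolet and violet, well away from fluorescein's peak near 490 nm. I would not expect it to conceal a meaningful leak. Nor is anything from the cells, cotton or plastic likely to match both the retention time and ion ratios of eugenol, and your vehicle wells would reveal it. Keeping those on a separate plate also protects them from stray vapor.

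A false negative seems unlikely too. Some eugenol will be lost to the polystyrene, cotton and cells, but each ball holds about 25 µg. If only a thousandth ends up in the medium, your pooled 60 µL will contain about 74 ng, which should be comfortably measurable. Your spiked medium tests that directly, and the deuterated standard accounts for extraction losses.

As for the volume, 20 µL makes a layer about 0.6 mm deep on average, leaving roughly 3 mm beneath a ball lodged at the top of a standard well. The meniscus makes the center thinner, and drying would concern me over a long exposure. Ten minutes beneath wet cotton should cause very little, so you should recover 10 µL without trouble. A shallow layer will affect the concentration reached, but you are only claiming that eugenol arrives.

Yes, go ahead with 20 µL per well as planned. I am confident the design can support that claim.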